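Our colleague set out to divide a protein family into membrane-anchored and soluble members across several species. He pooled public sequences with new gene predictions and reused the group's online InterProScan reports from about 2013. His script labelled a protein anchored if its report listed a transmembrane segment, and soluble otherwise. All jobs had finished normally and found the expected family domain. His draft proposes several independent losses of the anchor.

**Review:** The weak point is the rule "soluble otherwise". At that time, a query identical to a UniProt record could come back with its domains intact and every helix missing. The omission was attributed to licensing, and probably arose because stored matches lacked TMHMM output. Novel sequences escaped it, so pooling public and new proteins can create false anchor losses. A normally completed job does not exclude this.

The essential revision is to relabel negatives from possible UniProt matches as undetermined, then analyse the unmodified sequences with standalone TMHMM and SignalP.

Should he prefer InterProScan, he must turn off precalculated lookup and verify that the predictors are included. Failing that, he can conservatively replace one residue in a scratch copy, avoiding the ends, hydrophobic stretches and catalytic sites. He should log the edit and build trees from the originals. Versions may differ, so a known UniProt membrane protein, submitted with and without an edit, should serve as his control.

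Any losses that survive still need checking against homologs and transcripts, since an incomplete terminus can mimic one.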